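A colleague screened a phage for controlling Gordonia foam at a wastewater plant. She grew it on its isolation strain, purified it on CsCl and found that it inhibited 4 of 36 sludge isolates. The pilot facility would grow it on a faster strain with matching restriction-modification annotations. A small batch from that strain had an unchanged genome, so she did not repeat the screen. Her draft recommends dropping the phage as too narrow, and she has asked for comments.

Dropping the phage now would reject the pilot material on the strength of a different stock's performance. Spot-test breadth belongs jointly to the phage and the bacterium that last made it. A change of producer can move it severalfold, even from roughly one strain in ten to seven in ten, which would reverse this recommendation.

Her quality checks were useful, but such a gap can persist with identical genomes, CsCl-purified particles and matching restriction-modification genes. Hosts may methylate phage DNA differently, and none of her checks would show it.

I recommend the following revision.

First, and most importantly, prepare stocks from one purified plaque on both strains and treat them as separate candidates. Screen them together at the same titre, in triplicate, recording clear, turbid and absent zones. Report the numbers inhibited, a and b, the number shared, c, and the Dice similarity, 2c/(a+b). Any claim that a rival phage is genetically broader needs stocks from a shared host.

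If the plant wants a forecast sooner, use the direction and size of shifts in other phages grown on these two strains. Failing that, quote an interval covering severalfold change.

Should the patterns differ, repeat the screen with both stocks gradient-purified to exclude soluble inhibitors. Sequence both for mutations and prophages picked up during growth.

Next, plate dilutions and divide the titre on each isolate by the titre on a common reference. This efficiency of plating matters for foam control, since a strong spot can clear without producing progeny.

Finally, grow each stock on the other strain. A pattern that tracks the most recent producer indicates a reversible, non-genetic effect, although naming methylation requires a comparison of native DNA modifications.

The phage may still prove narrow, especially if most isolates lack its receptor. Shifts of the size above have only limited support, from Vibrio spot tests counting turbid zones, so the paired screen should decide.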